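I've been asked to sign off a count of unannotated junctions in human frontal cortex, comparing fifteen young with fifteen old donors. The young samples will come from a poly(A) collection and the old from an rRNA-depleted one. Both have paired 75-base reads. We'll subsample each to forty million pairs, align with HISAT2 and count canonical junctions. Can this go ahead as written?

Unequal depth would be the obvious objection, but subsampling deals with it.

The groups will, however, feed different amounts of repetitive sequence to the same software. A splice-aware aligner can accommodate an imperfect read by placing its ends on separate, similar copies. More reads from repeats mean more imaginary gaps.

Here the old donors' libraries retain more intronic RNA, so I could report that splicing deteriorates with age when only the preparation differs.

I won't sign yet. HISAT2 creates introns between nearby repeats, and these affect a five- to eightfold larger share of spliced alignments in depleted brain libraries. Requiring canonical motifs or recurrence won't clear them. I'll put every sample through EASTR, which tests flanking similarity and genomic copy number, remove flagged alignments, report each group's flagged fraction and recount distinct junctions. Any remaining excess will still be confounded with preparation, so I'll also ask for matched libraries, screened identically, before we attribute it to age.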